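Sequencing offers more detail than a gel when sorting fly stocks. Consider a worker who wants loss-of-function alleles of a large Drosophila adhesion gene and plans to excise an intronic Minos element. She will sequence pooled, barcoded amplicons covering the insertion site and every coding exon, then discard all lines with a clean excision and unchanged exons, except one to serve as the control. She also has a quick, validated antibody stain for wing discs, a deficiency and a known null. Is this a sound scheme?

The scheme needs a protein check before any stock is discarded. A Minos excision line can lack detectable protein although the element is gone and no coding change is found. Amplicon sequencing, however deep, covers only what the primers amplify. She could thus lose a useful allele or keep a mutant as her control.

She should stain homozygous discs, or discs carrying the excision over the deficiency, beside wild type and the null. The intended control matters most. Lines with reproducibly low signal are then crossed to the deficiency and the null, and the progeny are scored for staining and phenotype. Complementation suggests a background mutation or a staining problem. Failure to complement, supported by cDNA rescue, identifies the gene but not the causal DNA change. Such an allele is worth keeping even if its sequence looks harmless.

The frequency of these alleles is unknown, and staining is not established as the better first screen. Because her stain is quick, however, she should apply it to every line before discarding any.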